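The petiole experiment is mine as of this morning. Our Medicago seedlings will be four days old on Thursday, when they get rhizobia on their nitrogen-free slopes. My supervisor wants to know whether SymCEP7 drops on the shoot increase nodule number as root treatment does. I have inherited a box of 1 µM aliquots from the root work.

These need diluting. Used straight on petioles, they should reduce and delay nodulation, even though they help on roots, where the endodermis keeps most peptide out. On shoots I expect more nodules from 10 pM to 10 nM and no detectable change at 100 nM. A hundredfold dilution therefore gives my positive control, 10 nM. I'll include it in a tenfold ladder from 1 pM to 1 µM and compare each dose separately with water. Drops start with Thursday's inoculation, because Friday is probably too late.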